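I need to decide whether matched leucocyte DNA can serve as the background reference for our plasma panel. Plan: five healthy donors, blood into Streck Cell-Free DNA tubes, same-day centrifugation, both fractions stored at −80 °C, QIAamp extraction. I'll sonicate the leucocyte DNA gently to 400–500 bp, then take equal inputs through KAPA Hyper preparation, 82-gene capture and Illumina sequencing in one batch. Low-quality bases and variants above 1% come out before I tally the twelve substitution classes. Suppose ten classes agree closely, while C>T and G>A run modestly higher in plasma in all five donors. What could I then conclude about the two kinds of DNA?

Plasma DNA circulates briefly as nucleosomal fragments beyond the reach of repair, then sits directly in preservative until centrifugation. Leucocyte DNA is repaired until collection and waits inside cells. The preservative could therefore affect them differently, but it would have to alter cytosines within hours. These tubes are designed to stabilize blood for days without formalin-like damage, and freezing largely halts further chemistry, so this is unlikely to be the main cause.

The molecules also enter library preparation differently. Plasma fragments are short, with ragged ends where exposed cytosines deaminate more readily and end repair can copy the lesions. This could plausibly supply a modest excess, but it would also occur in patient plasma, so it is part of the background that needs measuring. Sonication mainly risks adding oxidative G>T and C>A errors to leucocyte DNA, and agreement in those classes argues against much of that.

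The two kinds of DNA thus have similar backgrounds in this workflow, apart from a modest plasma excess of C>T and G>A. These are complementary readings of one change, consistent with cytosine deamination, although the data do not establish when it occurred. Leucocyte DNA is a reasonable reference for the ten matching classes. It would underestimate the other two, whose thresholds should come from identically processed healthy plasma.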